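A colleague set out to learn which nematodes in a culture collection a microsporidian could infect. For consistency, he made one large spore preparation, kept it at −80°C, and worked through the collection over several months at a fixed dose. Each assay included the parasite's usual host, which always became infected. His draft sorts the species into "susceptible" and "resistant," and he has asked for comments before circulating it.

The susceptible column can stand, but the resistant column is not yet supported. Spores kept at −80°C can stop infecting a marginal host while continuing to infect a permissive one. The control therefore shows only that the stock was good enough for the usual host, and a single batch would carry any weakness into every assay.

I recommend repeating all the negatives with spores that have never been frozen. Have larvae ready on purification day, then filter, count and plate the spores at once. Give two or more strains of each species equal doses, and add a higher dose, the usual host and spore-free plates. Look for meronts and spores after about 72 hours at 23°C, returning to negatives at 120 hours. Use a new preparation for each round.

Species that now become infected should be labelled weakly susceptible. Elsewhere, replace "resistant" with "no infection detected," giving the conditions and counts. The storage effect has little evidence behind it and may not apply to this parasite, but the present data cannot exclude it.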